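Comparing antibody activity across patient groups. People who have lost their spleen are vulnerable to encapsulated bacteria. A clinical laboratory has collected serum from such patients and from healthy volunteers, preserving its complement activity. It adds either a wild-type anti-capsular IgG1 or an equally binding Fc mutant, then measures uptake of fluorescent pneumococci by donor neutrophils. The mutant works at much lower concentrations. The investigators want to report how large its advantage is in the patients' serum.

The source of complement must suit the question. When antibodies are being selected for mice, human serum alone can make the wild type seem weaker than it will be in the animals, and 2.5% mouse serum with its own heated control belongs in the screen. Here the question concerns the very sera being tested, so the ordinary analysis is correct.

Plot mean neutrophil fluorescence against antibody concentration for each person. Check the no-antibody wells, since natural antibodies can raise the baseline, and confirm that an irrelevant IgG1 adds nothing. Serum heated at 56°C for 30 minutes should lose complement-dependent uptake. Verify internalization by confocal microscopy.

Next, choose an uptake level above that person's baseline and divide the wild-type concentration needed to reach it by the mutant concentration needed. Give a lower bound wherever the wild type falls short. Report these ratios with the raw curves. A large ratio is a real advantage in these sera, although uptake alone does not establish clinical protection.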